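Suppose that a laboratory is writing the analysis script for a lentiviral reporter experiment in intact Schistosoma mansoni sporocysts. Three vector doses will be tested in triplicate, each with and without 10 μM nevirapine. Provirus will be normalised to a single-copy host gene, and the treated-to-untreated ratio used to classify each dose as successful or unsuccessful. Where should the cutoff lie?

This ratio separates success from failure only if the inhibitor acts within the organism. Where it cannot, true and false signals both give ratios near one, and no cutoff distinguishes them.

Intact schistosomula, another stage of this species, can give such ratios despite integration, even though nevirapine requires no activation. Drug exclusion and export are possible but untested reasons. Sporocysts may differ, but if they behave alike, the script will reject doses that worked.

The classification should use other inputs. At each dose, include matched vector inactivated at 65°C for two hours, and require its early and late cDNA to be near background at 24–48 hours, well below that of active, DNase-treated vector. Also require sequenced junctions joining the vector end to at least 30 uniquely mapped host bases. Report the drug ratio separately, as a test of sporocyst sensitivity, and score a dose that meets both requirements as successful even when that ratio is one.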